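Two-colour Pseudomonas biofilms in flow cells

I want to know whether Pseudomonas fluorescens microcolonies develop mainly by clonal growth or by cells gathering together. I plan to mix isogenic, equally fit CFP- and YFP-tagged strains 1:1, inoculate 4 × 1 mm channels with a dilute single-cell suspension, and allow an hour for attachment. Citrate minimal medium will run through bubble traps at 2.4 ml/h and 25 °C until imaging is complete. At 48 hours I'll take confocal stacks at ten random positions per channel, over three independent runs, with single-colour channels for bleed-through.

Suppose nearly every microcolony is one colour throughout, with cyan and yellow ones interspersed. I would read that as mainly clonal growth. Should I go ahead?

The two explanations predict different colour patterns. If microcolonies formed by gathering cells from an evenly mixed population, most would contain both colours. If each grew from one founder, most would be a single colour. Even with only five independent founders, the chance of all sharing a colour is about six per cent.

Clumps of one strain in the inoculum could mimic clonal growth, but a dilute single-cell suspension addresses this. Sorting by colour is implausible for isogenic strains, and equal fitness makes systematic takeover of mixed colonies unlikely. Cells might also gather only from nearby relatives within large single-colour territories, but interspersed cyan and yellow colonies would show that both colours were locally available.

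Pseudomonas fluorescens can produce pyoverdine, whose fluorescence overlaps the cyan channel. Continuous flow should remove much of the secreted pigment, and the YFP-only channels would reveal any remaining signal along with bleed-through. Such background would also tend to make yellow colonies look mixed, so it would not readily create the proposed result. Oxygen shortage could dim the fluorescent proteins, but medium keeps flowing through imaging, and shortage would affect both tags rather than selectively hide one in each colony.

A single observation at 48 hours cannot exclude every early event. Two cells might occasionally meet before one lineage is lost, or a few recruits might go unnoticed. Neither would overturn a claim that colonies develop mainly by division. Confocal stacks also sample the interior, so a core of one colour beneath a cap of the other should be visible. Detachment and reattachment could seed new colonies, but substantial recruitment into existing ones would mix the colours.

I would go ahead as planned. The risk of that pattern arising mainly through gathering is low, and I am confident it would support mainly clonal growth under these conditions.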